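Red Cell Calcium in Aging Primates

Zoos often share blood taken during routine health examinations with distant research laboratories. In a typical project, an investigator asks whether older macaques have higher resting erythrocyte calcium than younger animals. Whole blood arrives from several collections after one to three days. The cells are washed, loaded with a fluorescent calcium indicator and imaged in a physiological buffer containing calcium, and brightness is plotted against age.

Such samples should be drawn into correctly filled citrate-phosphate-dextrose-adenine (CPDA) tubes and transported at 4°C without freezing. Although unchilled heparin seems gentler, cells held warm in it, or in EDTA, exhaust their fuel and admit excess calcium during the assay. Distance can then masquerade as age. Cold and CPDA each protect the baseline for about three days, while chelation itself changes it little.

The evidence is sparse, human and inconsistent across laboratories. Confirm for each species that stored readings, divided by the same animal's fresh reading, remain near one over the longest journey.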